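Dear student,

About 125 bases into a DNA barcode used to identify fungi, reads from the mould Trichoderma can abruptly lose quality. Nobody knows why. Routine processing discards them, so a dominant fungus can disappear from a survey while its neighbours swell. Any apparently neutral step can do this if some types get through more easily than others.

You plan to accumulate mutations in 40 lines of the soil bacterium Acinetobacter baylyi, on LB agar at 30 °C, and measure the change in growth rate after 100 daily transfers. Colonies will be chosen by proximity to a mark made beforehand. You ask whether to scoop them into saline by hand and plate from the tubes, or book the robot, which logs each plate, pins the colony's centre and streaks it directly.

The robot admits cells by position, much as the software admits reads by quality, and either rule skews a population whose members differ in that respect. Cells at the rim are your rejected reads. In E. coli, repeated centre picking gives slower-growing, more stress-tolerant lines than edge picking, probably because the centre runs out of food. I can only suspect this in your species, but it would make mutations look too harmful. And whereas raw reads can be processed again, discarded lineages are gone.

Choose the tubes, so that a cell's place in the colony doesn't decide its prospects. Lift everything, including the rim, into 1 mL of sterile phosphate-buffered saline, vortex out the clumps, and promptly plate a dilution that gives separate colonies. If you want the robot for later work, run some pinned lines alongside and compare their growth and stress survival with those of the mixed lines first.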